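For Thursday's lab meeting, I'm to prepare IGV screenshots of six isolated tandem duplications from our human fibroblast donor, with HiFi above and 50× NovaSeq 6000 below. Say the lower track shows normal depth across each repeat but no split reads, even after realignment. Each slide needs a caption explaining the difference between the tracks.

First I'll remap the short reads to a verified HiFi consensus of each duplicated allele and count those crossing the junction without any mismatch or indel. IGV's depth includes noisy reads and reads that miss the junction.

I'll pair that count with the share of read-length junction windows that score higher with the duplication than against plain reference. Captioning everything "identical copies" would mislead, since about three quarters of unsupported duplications are distinguishable.

A share below 0.3 gets "uninformative junction". At least 0.5, with under five perfect reads on a rechecked allele, gets "distinct junction, too few correct reads".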